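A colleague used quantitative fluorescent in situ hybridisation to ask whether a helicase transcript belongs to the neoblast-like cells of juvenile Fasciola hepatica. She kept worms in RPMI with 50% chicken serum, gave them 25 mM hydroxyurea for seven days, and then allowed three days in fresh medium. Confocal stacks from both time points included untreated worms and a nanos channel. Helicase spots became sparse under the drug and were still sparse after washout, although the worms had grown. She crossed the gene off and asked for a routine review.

The usual test demands that a signal fall under hydroxyurea and return afterwards, but it assumes that the dividing cells come back. After a week at 25 mM, they may not. The body resumes growing within three days while EdU-positive nuclei remain scarce, so a true neoblast transcript should stay low, whether it is measured by imaging or by qPCR.

The gene should be reconsidered. At each time point, she should divide helicase spots per unit tissue volume by the value in untreated worms of the same age, and do likewise for nanos. She should also give a parallel set of treated and untreated worms a final 24-hour EdU pulse at both times. If the helicase falls with nanos and stays low while nanos and EdU stay low, it advances. Her stacks can then show whether the two transcripts share cells.

Evidence for the failed recovery is limited to this regimen and a short washout, and the transcript behaviour is inferred from cell counts. Her own pulse will settle whether division restarted. Only if it did should she require the spots to return.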